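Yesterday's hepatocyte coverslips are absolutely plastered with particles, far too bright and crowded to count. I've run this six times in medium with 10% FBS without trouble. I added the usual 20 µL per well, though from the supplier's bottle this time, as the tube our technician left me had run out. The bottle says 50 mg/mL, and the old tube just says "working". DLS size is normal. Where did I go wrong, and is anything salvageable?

You almost certainly dosed with concentrated stock, whereas the "working" tube held a dilution. Your 20 µL delivered 1 mg per well, which is 2 mg/mL in 0.5 mL of medium or 1 mg/mL in 1 mL. Typical uptake doses are 10 to 100 µg/mL, so you were probably at least tenfold over. Normal DLS fits, since the size result doesn't tell you the concentration.

For the repeat:

1. Ask the technician, or check their notebook, for the working concentration and diluent, and whether they washed or sonicated the particles. Some supplier stocks contain preservative or surfactant.
2. If there's no record but you still have the tube, spin down any remaining drop and compare its fluorescence with a dilution series from the bottle. Treat this as approximate, since it may have evaporated.
3. Failing that, test 5, 15, 50 and 150 µg/mL in your usual 10% FBS medium, and match the results to your six good runs using the same imaging settings.
4. Mix the bottle thoroughly and make a new working tube. For example, 25 µL of stock plus 975 µL of sterile water gives 1.25 mg/mL, and 20 µL of that in a final 0.5 mL gives 50 µg/mL. Label it with the concentration, diluent, lot and date.

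If even the low doses look plastered, check that the bottle is the same product and surface chemistry as before, since aminated particles stick much more readily to cells and glass.

Yesterday's coverslips aren't usable for counting or pooling with earlier runs. Lower laser power will cure saturation but won't separate overlapping particles, and that dose may have injured the cells and altered uptake. Further washing is unlikely to help after fixation, though they're fine for testing a counterstain. Any undosed cells from that plating could go straight into the titration, and your earlier runs remain valid, provided you establish their concentration for the methods.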